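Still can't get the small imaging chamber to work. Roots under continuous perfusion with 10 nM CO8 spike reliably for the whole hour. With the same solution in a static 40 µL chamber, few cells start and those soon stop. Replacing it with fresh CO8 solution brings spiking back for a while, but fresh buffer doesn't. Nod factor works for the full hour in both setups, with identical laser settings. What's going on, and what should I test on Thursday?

My best bet is that root chitinases are destroying the CO8. At 10 nM, 40 µL holds only 0.4 pmol, which they can cut to inactive fragments within minutes. Adsorption to the chamber or root comes second. Rescue by fresh CO8 but not buffer, together with sustained Nod factor spiking, argues against hypoxia, photodamage or desensitisation.

On Thursday, pretreat roots for 30 minutes with 1 mM acetazolamide, a chitinase inhibitor, and keep it in the CO8 solution, since roots keep secreting enzymes even after rinsing. Longer spiking than with solvent alone points to degradation. Protection is partial and may vary outside Medicago. It also inhibits carbonic anhydrases, so match pH and DMSO (aim for 0.1%), and test it alone and with Nod factor.

Also incubate 40 µL of 10 nM CO8 for 30 minutes in a chamber with a root, in an empty chamber, and in a low-binding tube, then apply each to fresh roots and score early spiking. Activity lost in the empty chamber means adsorption, while loss only with a root means degradation or uptake. To separate those, incubate CO8 in root-conditioned buffer, boiled and unboiled, with the root removed. Protection by boiling points to enzymes. Include a static chamber at 100 nM and one at 1 µM, where spiking should last longer if supply is limiting.

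If the root is responsible, keep the inhibitor if it helps, minimise wounding and tissue in the chamber, and use more volume. If it's the surfaces, try a glass chamber with less exposed silicone or grease, or precoat with 0.1% BSA and rinse, including a BSA-only control.

If you need a defined 10 nM, fall back on slow perfusion or exchanges every five to ten minutes, since higher doses can also recruit immune signalling.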